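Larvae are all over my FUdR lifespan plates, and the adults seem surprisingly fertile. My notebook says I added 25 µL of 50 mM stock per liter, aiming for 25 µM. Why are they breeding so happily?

Your plates contain only 1.25 µM FUdR, twentyfold too little to block reproduction reliably. For 25 µM, you need 500 µL of 50 mM stock per liter.

- Remake the plates, adding FUdR once the agar has cooled to about 55°C. Seed with concentrated OP50, since FUdR can slow lawn growth.
- To rescue unused 10 mL plates, spread 95 µL of 2.5 mM FUdR on each and let it diffuse overnight.
- Transfer worms at late L4. Expect some eggs, but they shouldn't hatch. If they do, make fresh stock and try 50 µM.

I'd restart the lifespan experiment. Keep this cohort only as a pilot, and only if it never starved and you can still identify the original adults.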